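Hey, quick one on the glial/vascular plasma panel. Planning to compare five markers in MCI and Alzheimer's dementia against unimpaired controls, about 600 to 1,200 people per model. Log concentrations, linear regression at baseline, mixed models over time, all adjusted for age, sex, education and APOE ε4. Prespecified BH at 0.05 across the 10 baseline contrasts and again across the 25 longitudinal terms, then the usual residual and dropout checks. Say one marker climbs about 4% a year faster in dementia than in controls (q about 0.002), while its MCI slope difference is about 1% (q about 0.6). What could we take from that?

Let's start with what we're comparing, which is proportional change in dementia against proportional change in controls. A constant calibration factor cancels on the log scale, as does drift shared by both groups. A batch effect wouldn't cancel if later dementia samples were concentrated on particular plates or lots. We'd need roughly 12% of group-specific bias over three years to manufacture this slope, which is unlikely if diagnoses were mixed across runs.

Next we might wonder whether splitting the tests into families of 10 and 25 decides what counts as significant. If we pooled all 35, even with the baseline tests contributing nothing, a q of 0.002 would rise to at most about 0.003. The MCI result is nowhere near the threshold under either arrangement. The families were also prespecified, so we can put that worry aside.

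What else differs between the groups? People with dementia tend to leave earlier, and may lose weight or kidney function, which can raise plasma proteins. Stable differences mostly affect the intercept, so we'd need physiology that diverges by several percent every year to explain the whole slope. That is a lot to ask, although plasma alone can't tell us the tissue of origin. The planned checks address dropout, and losing the fastest progressors would more probably shrink the difference than create it.

So we can take this as good evidence that the marker rises faster in people with Alzheimer's dementia than in comparable controls, with the ratio between groups growing about 4% a year. For MCI we have no clear evidence of a different slope, and we should report the 1% with its interval, since a modest rise remains possible. Saying that dementia outpaces MCI would need that direct contrast, and these results alone don't show that the rise begins only at dementia or that it drives the disease.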